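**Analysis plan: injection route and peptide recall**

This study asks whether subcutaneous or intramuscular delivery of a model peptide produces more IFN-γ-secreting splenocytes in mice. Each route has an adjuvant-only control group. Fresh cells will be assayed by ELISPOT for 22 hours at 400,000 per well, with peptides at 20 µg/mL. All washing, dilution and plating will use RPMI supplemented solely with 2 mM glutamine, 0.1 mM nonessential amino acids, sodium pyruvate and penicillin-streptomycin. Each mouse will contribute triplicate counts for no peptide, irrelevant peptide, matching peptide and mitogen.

Standard background subtraction will be used. That approach can mislead when a proprietary medium contains an ingredient that stimulates cells from one immunization group. The resulting spots resemble activation in the animal, and subtracting them may remove part of the true recall response. In this study the cells encounter only base RPMI without serum, albumin or serum substitute, for a period that this medium can support. A second medium arm is therefore unnecessary.

1. Count all plates with the same reader settings, with the operator blinded to route. Exclude wells only for documented technical faults, such as a torn membrane.

2. Confirm that each sample meets the laboratory's preset viability limit and responds to mitogen. List failures as invalid samples, and do not score them as nonresponders.

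3. Average the replicate wells for each mouse and condition. Flag any wells that are too crowded to count reliably.

4. Calculate the specific response as the matching-peptide mean minus the no-peptide mean. Multiply by 2.5 to obtain spots per million splenocytes, and retain negative values.

5. Make the same calculation for irrelevant peptide. This value should lie near zero, as should the specific response of adjuvant-only mice. Report any exceptions.

6. Compare specific responses between the two peptide-immunized groups with a two-sided Welch's t test, treating each mouse as one observation. Give the mean difference and its 95% confidence interval, and use a rank-based test as a sensitivity analysis.

7. Plot every animal's specific response and no-peptide count in adjacent panels. If one route has higher background, describe it as IFN-γ release without added peptide. Activation in vivo may be discussed as a possible explanation, but these wells alone will not establish it.

The conclusion about injection route will rest on the estimate from step 6.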